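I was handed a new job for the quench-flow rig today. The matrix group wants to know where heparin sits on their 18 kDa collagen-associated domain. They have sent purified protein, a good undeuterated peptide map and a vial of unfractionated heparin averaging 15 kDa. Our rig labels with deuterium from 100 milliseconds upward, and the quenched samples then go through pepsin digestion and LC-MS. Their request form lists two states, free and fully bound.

My instinct is to calculate occupancy and add plenty of ligand, but these chains are long. Each can collect several proteins through loose electrostatic contacts and may aggregate them. Even at equimolar heparin, I could see protection everywhere and lose much of the peptide map. Occupancy predicts neither problem, and faster mixing won't help, because the complexes form before labeling starts.

So I need protein in excess, and a titration.

First, I'll prepare five proteins per chain, alongside two per chain and protein alone. Heparin in mg/mL equals protein in µM times chain mass in kDa, divided by 1000 times the ratio. For 40 µM protein, that gives 40 × 15 / 5000 = 0.12 mg/mL at 5:1, and 0.30 mg/mL at 2:1.

Second, I'll look for a size-exclusion shift in the labeling buffer, since salt weakens binding.

Third, I'll label for 0.3, 3 and 30 seconds. With so little heparin, protection may only show early.

Fourth, I'll pilot every ratio with deuterium, comparing coverage, envelopes and uptake against free protein. An undeuterated digest can't show blanket protection. Split envelopes need inspecting before I average them, as they could reflect aggregates, tight complexes or coexisting free and bound protein.

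Fifth, I'll keep the smallest dose that gives repeatable, local protection with good coverage. Global protection or vanishing peptides means going down, and no change means edging up.

I'll put most trust in regions that appear at the lowest dose and deepen with more. Latecomers may be indirect, and unchanged regions could still be contacts. A positive surface patch would support direct binding, while a neutral or disordered stretch might be folding or touching another protein. Important sites will need mutants.

The evidence for 5:1 is thin and other labs have had mixed results, so my pilot has to decide. Physiological salt may push the dose higher.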